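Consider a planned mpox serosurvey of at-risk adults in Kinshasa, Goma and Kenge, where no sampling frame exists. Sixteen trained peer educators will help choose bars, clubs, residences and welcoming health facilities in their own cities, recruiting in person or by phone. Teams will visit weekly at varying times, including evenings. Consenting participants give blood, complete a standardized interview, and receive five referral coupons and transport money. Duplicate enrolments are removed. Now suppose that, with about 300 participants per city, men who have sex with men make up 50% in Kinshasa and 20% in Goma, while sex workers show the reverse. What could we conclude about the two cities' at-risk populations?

We would first notice that different peer educators help choose the sites in each city. Bars frequented by men who have sex with men and clubs where sex workers meet clients yield very different samples, and referrals tend to stay within those networks. Such choices could easily produce a 30-point gap between cities with identical at-risk populations. Varying visit times, removing duplicates and enrolling more people would not correct this. We could therefore conclude that our samples differ, but not that the underlying populations do. We would report composition by venue and recruitment route, compare seroprevalence cautiously within each risk group, and use separate population size estimates to establish each city's mix.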